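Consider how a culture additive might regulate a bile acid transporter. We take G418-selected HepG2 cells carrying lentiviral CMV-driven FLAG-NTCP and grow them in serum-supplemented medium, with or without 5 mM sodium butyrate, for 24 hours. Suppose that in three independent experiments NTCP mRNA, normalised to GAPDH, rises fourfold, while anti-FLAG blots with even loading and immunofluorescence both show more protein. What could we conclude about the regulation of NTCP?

The detail to notice is the CMV promoter. Butyrate inhibits histone deacetylases, and at millimolar concentrations it commonly boosts CMV-driven transcription and reactivates partly silenced integrated vectors. A fourfold rise in 24 hours is well within what we might expect for almost any coding sequence placed in this cassette.

Our measurements cannot separate that effect from anything specific to NTCP. HepG2 cells express very little of their own NTCP, so the mRNA is essentially all from the transgene, and anti-FLAG detects only the tagged protein. Replication and even loading make the increase credible, but the construct lacks the native promoter whose regulation we wanted to study.

We can conclude that butyrate raises expression of our transgene, most likely through the vector, and we have learned nothing yet about how the natural gene responds. We would treat cells carrying CMV-GFP in the same backbone, expecting a similar rise. To address the original question, we would measure endogenous NTCP mRNA and protein in primary hepatocytes or differentiated HepaRG cells, with and without butyrate.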